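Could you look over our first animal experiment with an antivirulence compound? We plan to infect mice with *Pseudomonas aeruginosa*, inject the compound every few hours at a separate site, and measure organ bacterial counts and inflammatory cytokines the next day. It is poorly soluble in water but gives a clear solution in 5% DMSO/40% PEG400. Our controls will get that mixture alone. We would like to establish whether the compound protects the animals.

Change the vehicle first. PEG400 stops *Pseudomonas* growth at about 35%, and your mixture can reduce organ counts and inflammation from a distant injection site. Matched controls would be partly treated, hiding benefit that no analysis can recover. Try the dry compound in 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. That is not proven inert either, so compare growth curves with and without it, then pilot it against equal-volume saline in infected mice using your full schedule. Proceed only if its effect is small beside the benefit you expect, and retain both controls.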